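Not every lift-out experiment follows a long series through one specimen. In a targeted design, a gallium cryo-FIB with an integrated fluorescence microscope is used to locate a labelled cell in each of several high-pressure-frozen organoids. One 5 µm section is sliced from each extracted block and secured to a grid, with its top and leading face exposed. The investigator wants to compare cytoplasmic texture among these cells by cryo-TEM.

A rushed preparation can show light and dark bands that seem to reflect cytoplasmic density but are really curtains, thickness variations left by milling. They arise behind gaps in the protective platinum. Merely polishing the face before coating it falls short, even at low current, apparently because the beam crosses the newly cut, unprotected top and etches its unevenness into the face.

The remedy begins on that top. Give it roughly 20 seconds of organometallic platinum, with the grid square to the injector. Only then polish the face through this layer, with the grid square to the beam, using a 30 kV, 1 nA cleaning cross-section set about 4 µm deep. Tilt back to about 10°, coat the face for roughly 60 seconds, and thin to 150–200 nm while stepping down from 1 nA to 50 pA.

Success varies among laboratories, and the benefit has not been quantified. Before committing a labelled cell, confirm on unlabelled material that the cap survives polishing and the front coating appears continuous by cryo-TEM.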